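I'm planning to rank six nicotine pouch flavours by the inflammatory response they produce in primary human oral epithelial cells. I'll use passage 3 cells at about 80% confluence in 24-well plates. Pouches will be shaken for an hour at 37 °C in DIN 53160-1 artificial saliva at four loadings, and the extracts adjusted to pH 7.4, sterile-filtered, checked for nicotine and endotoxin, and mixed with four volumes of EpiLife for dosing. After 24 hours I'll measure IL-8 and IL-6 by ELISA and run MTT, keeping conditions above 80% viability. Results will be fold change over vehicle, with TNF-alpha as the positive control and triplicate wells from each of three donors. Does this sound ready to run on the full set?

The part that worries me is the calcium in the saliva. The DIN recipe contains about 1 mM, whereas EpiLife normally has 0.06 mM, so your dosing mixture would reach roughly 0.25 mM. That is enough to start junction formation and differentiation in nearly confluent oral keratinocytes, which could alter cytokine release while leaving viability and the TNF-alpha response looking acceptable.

Calcium is also just one of several things that change when a fifth of the medium becomes a salt solution. Since every result will be divided by the vehicle, the useful question is whether those wells still behave like untreated cells. MTT cannot answer that, because living cells can be strongly inflamed.

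That argues for a check without predicting its outcome. What has emerged only through experiment, on limited evidence so far, is that this saliva can, on its own, lift IL-8 in oral monolayers by around an order of magnitude at full viability. Such a background could hide or distort flavour differences. The responsible ingredient is unknown, so I would not count on adjusting calcium.

I would start with a pilot comparing medium alone with 1, 2.5, 5, 10 and 20% blank saliva, reading IL-8 and IL-6 at 24 hours. Assay supernatants neat, 1:5 and 1:25 to keep them in range. Then rank the flavours at the highest percentage that stays within normal control variation, or make the extracts in EpiLife if none does.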